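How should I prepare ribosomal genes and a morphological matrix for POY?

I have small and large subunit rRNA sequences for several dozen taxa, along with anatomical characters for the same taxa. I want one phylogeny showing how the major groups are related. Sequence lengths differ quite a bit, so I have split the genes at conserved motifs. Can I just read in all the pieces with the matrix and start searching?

**Best answer:** First lock down every position whose homology you can establish from secondary structure. POY picks alignment and tree together, so wholly unaligned pieces can be rearranged to accommodate your anatomy. Real disagreement then looks like agreement, and equal costs don't prevent it. Unrelated taxa may also cluster by sequence length.

The preparation matters most:

1. Match sequences to structural templates, within groups first and then between groups. Use Mfold or RNAalifold for doubtful parts, and verify stems by looking for substitutions that preserve pairing.
2. Read in regions that align confidently across all taxa with the prealigned option. Keep their gaps as a fifth state and use equal costs. This usually covers most sites.
3. Supply each ambiguous loop, length-variable stem or slipped pairing as a separate unaligned fragment. Combine a variable stem tip with its end loop, as they can exchange bases.
4. Never put alternative structures, or insertions from different helices, in one fragment. Use one presence/absence character per helix, and omit the bases of novel helices that have no equivalent elsewhere.

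Now search all partitions together, giving morphology a weight of one. If you explore cost schemes, alter sequence costs only in the ambiguous fragments, and use these formulas:

Morphology weight = molecular tree length under the scheme / molecular tree length under equal costs.

Incongruence = (combined length − sum of separate partition lengths) / combined length.

Take the least incongruent scheme and give Bremer support. Jackknifing here samples entire fragments, so its values don't compare with site-based ones, and neither measure covers alignment uncertainty.

The approach has had little testing, and a stable tree needn't be correct. Bad structural calls become permanent, while the free regions remain open to morphological influence. Check yours against separate trees from the fixed sites, all sequences, and anatomy. Rerun the combination unconstrained, ideally with a second anatomical matrix too. Be wary if strong molecular groups disappear and implied alignments follow the anatomy. Expect unconstrained trees to be shorter simply because their alignments are freer.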